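Seeing slits in an ultrathin silicon film, you might decide that large gold particles cannot etch round pores. They can, with about a tenth as much peroxide. Abundant oxidant probably sustains sideways cutting once the oxide beneath blocks the way down.

You might likewise blame a poor yield of edited bacteria on too few DNA donors. Yet surplus donors can kill recipients by mating with them repeatedly. Through different mechanisms, both methods look ineffective when they are overdriven.

**Exercise**

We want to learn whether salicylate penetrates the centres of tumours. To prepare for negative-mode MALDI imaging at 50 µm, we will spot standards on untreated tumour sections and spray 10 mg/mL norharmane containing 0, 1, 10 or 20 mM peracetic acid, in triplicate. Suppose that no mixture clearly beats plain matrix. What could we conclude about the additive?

**Solution**

The design leaps from a slight treatment to a strong one, and too little and too much can both resemble failure. Peracetic acid stands where peroxide and donors stood, and signal replaces good pores or edited cells. We could conclude only that these three doses do not help. Abandoning the additive might leave drug in the tumour centre undetected.

In fact, the benefit occupies a narrow interval near 5 mM, and has become a loss by 10 mM. It tracks small, uniform crystals, which probably explain part of it. Test 0, 2, 3.5, 5 and 7 mM over equal dried spots of 1 mM salicylate on tumour. View the crystals on the sections by polarised light, and select an even, fine coating whose gain at m/z 137.02 exceeds the spread of triplicates.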